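An enzyme that fails to speed up when valinomycin removes the voltage across its vesicle is easily misread as moving no charge. With one nitric oxide reductase, however, valinomycin also slows the enzyme itself. Relief from the voltage and direct inhibition can cancel, leaving the rate apparently untouched.

Similarly, a change in neuronal firing under S0859 is easily assigned to the bicarbonate transporters that it is sold to inhibit. The compound can also shut down GABA-A receptors, which control firing too. In both cases, two consequences of one treatment arrive in a single number.

Exercise

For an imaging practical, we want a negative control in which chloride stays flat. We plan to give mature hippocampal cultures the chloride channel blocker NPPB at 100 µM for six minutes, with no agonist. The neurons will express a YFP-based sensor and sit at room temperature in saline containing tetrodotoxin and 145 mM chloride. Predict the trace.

Solution

A flat prediction counts only the advertised action, whereas the trace will include everything the drug changes. Channel block corresponds to the intended effects above. The unadvertised effect, which you could not deduce from the label, is a depolarization of about 10 mV.

Passive chloride tends toward [Cl]out × 10^(Vm/59), with Vm in millivolts, so that shift raises its equilibrium level by about half. This probably drives entry through unblocked routes. A class promised a negative control would be likely to blame the resulting signal on acid quenching YFP.

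Expect a rise that settles in three to four minutes, and use vehicle as the negative control instead. A chloride blocker can raise chloride, so test that before invoking pH. Repeat with gluconate replacing all but about 8 mM external chloride, which should abolish a rise due to influx. Measure the voltage change in current clamp. Because the causal link remains unproven, also apply NPPB with voltage held constant through a gramicidin patch: a rise caused by depolarization should then be absent.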